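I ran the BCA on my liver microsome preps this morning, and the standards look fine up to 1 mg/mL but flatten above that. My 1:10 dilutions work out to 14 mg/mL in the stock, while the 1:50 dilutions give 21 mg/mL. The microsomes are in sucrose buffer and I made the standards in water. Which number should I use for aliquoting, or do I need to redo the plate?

Use 21 mg/mL. Your 1:50 dilution read 0.42 mg/mL, comfortably within the good part of the curve. The 1:10 would really be about 2.1 mg/mL, up where the response flattens, which explains why it came out low.

You don't need to redo the plate if the 1:50 replicates agree within about 10%. Just check two things before labeling tubes:

- Make sure the fit uses only the standards up to 1 mg/mL. If it included the flattened points, refit and use the recalculated 1:50 value.
- Check whether the buffer contains DTT or another reducing agent, which inflates BCA readings. Sucrose itself is no concern, since a typical 250 mM buffer diluted 1:50 in water leaves only 5 mM, so water standards are fine.

If there is reductant or the replicates scatter, rerun at 1:40 and 1:80 with matching amounts of buffer in the standards. Microsomes settle and clump, so keep the stock on ice and mix it gently every few tubes as you aliquot.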